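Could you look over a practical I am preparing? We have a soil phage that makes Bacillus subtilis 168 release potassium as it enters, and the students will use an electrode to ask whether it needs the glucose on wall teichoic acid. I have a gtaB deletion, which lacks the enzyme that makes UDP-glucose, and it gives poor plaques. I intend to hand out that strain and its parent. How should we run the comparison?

A cell carries so many copies of its surface polymers that a small glucosylated remainder may support a strong potassium signal. Deleting a supply gene such as gtaB can leave that remainder if precursor arrives by another route. Your students could then see efflux and wrongly decide that glucose is irrelevant.

Add a deletion of tagE, the transferase that attaches the glucose. Before the class, test all three strains with the phage dose and recording time the students will use. Poor plaques cannot replace this pilot, because assays that depend on growth can rank mutants differently from efflux.

Zero each trace at addition, subtract that strain's untreated drift, and divide its initial slope by the parent's corrected slope. Accept a negative control only if it matches untreated cells across at least three independent runs. If ΔgtaB responds while ΔtagE stays flat, analyse its teichoic acid for remaining glucose.

This caution comes from colicin N in E. coli. Your supply mutant may be fully blocked, and the pilot will show whether it is usable.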